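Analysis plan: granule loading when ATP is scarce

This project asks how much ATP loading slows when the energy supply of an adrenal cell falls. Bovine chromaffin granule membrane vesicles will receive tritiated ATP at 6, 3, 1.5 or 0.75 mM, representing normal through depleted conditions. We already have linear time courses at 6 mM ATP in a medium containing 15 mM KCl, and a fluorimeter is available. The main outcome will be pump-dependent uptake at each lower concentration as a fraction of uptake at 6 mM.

The main comparison will be made at the chloride optimum for each ATP level. That optimum declines as ATP declines, so keeping 15 mM chloride throughout would add chloride inhibition to the depleted conditions and exaggerate the effect of substrate shortage alone.

First, we will fix the medium. Creatine phosphate and creatine kinase will hold ATP steady. Phosphoenolpyruvate is excluded because it inhibits at tens of micromolar, and sulfate and phosphate because a few millimolar removes about half the activity. Magnesium will be supplied as acetate, potassium gluconate will equalize the salts, and chloride from every stock will count toward the total.

Second, all four ATP levels will be crossed with 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride. Net uptake will be the total minus a bafilomycin blank of identical composition.

Third, we will identify the four maxima and fit optimal chloride = a + b × [ATP], for use only between 0.75 and 6 mM. When scaled to their own maxima, the curves should lie progressively further right as ATP increases.

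Fourth, we will divide peak net uptake at each lower ATP level by peak net uptake at 6 mM. The corresponding ratios at 15 mM chloride will be shown alongside and described as combining substrate dependence with chloride regulation. Any Km will be quoted with its chloride concentration.

Fifth, oxonol V will be read across the same conditions before any loss is assigned to the driving force. We expect high chloride to eliminate transport while sparing most of the dye response, a pattern that lost potential does not explain. A control with potassium acetate, nigericin and no chloride should retain considerable uptake.

Finally, because existing evidence for the peak positions is limited, we will confirm them in independent preparations. We will report calculated free magnesium and leave the mechanism open, since this design cannot separate magnesium effects from interference by ATP with chloride binding.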